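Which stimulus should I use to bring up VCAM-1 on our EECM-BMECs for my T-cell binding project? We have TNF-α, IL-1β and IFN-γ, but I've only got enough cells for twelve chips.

Use TNF-α alone, starting at 1 ng/mL apically for 16 to 20 hours. It is the most dependable VCAM-1 inducer of the three. Add IFN-γ at 20 IU/mL if you want to match the usual EECM-BMEC adhesion conditions. If you combine all three, titrate around 10 pg/mL each, since 50 to 100 pg/mL can cause cell loss on serum-free chips.

Culture conditions matter too: smooth muscle-like cell conditioned medium improves VCAM-1 induction in these cells, so use it if available.

Spend four chips on live surface staining, comparing unstimulated cells with 0.1, 1 and 10 ng/mL TNF-α and checking for gaps first. Use the other eight for binding: two resting, three stimulated, and three stimulated with α4-integrin-blocked T cells, since ICAM-1 will also rise and support adhesion. Wash off the cytokine before adding T cells.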